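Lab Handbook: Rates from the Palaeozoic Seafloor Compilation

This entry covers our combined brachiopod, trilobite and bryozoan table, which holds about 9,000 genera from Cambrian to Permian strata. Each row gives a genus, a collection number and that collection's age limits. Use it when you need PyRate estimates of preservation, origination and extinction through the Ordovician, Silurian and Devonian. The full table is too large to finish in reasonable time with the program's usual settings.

The essential rule is to leave out Gamma preservation heterogeneity (-mG) when using the Gibbs sampler on this table. Together they can yield replicates that each appear converged but contradict one another.

1. Retain the Cambrian and post-Devonian records to limit edge effects. Generate ten age-randomised replicates, giving all fossils in a collection the same drawn age because they were found together.
2. Select a preservation model with -PPmodeltest. If rates vary through time, put shifts at stage boundaries, or series boundaries for very long spans. Set -pP 1.5 0 so that the data inform the prior's rate. This gamma prior is unrelated to -mG.
3. Run Gibbs without -mG for 10 million iterations with 10% burn-in, continuing until all effective sample sizes exceed 200. The extra heterogeneity probably hampers mixing, and no later adjustment is possible because the error's frequency, size and direction are not established.
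4. Plot every replicate's preservation rates together, bin by bin, before combining anything. A steady trace says nothing about regions the chain never reached. If curves differ widely, start independent chains on one set of ages. Disagreement that persists cannot come from dating.
5. Analyse a manageable subset with both Gibbs and Metropolis-Hastings. Rates and times should sit almost exactly on the one-to-one line, confirming the computation.
6. Export each replicate's mean origination and extinction times with -ginput and pass them to LiteRate, because Gibbs blurs diversification rates. Begin with 200 million iterations, verify convergence, and pool after burn-in.
7. Report that lineages were assumed to preserve alike, since matching samplers cannot show that this is harmless. If contrasts between groups matter, try -mG under Metropolis-Hastings on smaller subsets. Accept it under Gibbs only when long independent runs agree.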